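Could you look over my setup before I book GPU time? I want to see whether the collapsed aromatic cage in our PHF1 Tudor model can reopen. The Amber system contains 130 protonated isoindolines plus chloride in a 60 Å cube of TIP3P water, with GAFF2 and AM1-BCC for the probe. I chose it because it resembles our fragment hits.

Book a pilot first. Positive charge may not stop isoindoline from stacking at this concentration, and clumped probes are less available to your cage. Plot the ring-centre g(r) and track cluster sizes. If persistent clusters accompany a tall peak around 3.5–6 Å, fix a chargeless dummy atom in the middle of each aromatic ring. Give dummy pairs ε = 0.0001 kcal/mol and Rmin = 12 Å (Rmin/2 = 6 Å in Amber), and remove all other dummy Lennard-Jones interactions with changeLJPair. Begin production when the peak is gone and g(r) plateaus near one.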